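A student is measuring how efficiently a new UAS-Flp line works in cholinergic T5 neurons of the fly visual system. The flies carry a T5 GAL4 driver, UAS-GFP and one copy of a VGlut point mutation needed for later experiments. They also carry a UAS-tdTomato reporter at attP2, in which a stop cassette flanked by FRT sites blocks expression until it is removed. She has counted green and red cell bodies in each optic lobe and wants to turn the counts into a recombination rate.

A green cell turns red when two things happen. Flp must recombine the reporter, with probability r, and the recombined reporter must be detectably expressed, with probability e. Among G green cells, the expected number of double-positive cells is therefore D = G × r × e.

The factor e becomes a worry when the reporter lies within an endogenous gene that the cell keeps off. A FlpStop insertion in VGlut, for example, can remain dark in cholinergic neurons despite GAL4 and Flp, possibly because the reporter is silenced along with its host.

This student's reporter is at attP2, a well-characterised permissive landing site. The VGlut mutation lies elsewhere and contains no reporter. Green fluorescence already shows that GAL4 is active in each counted cell, so e can be taken as close to one, leaving r ≈ D/G.

She should calculate D/G for each brain and report the mean and spread across brains. Apart from a small undercount of cells that recombined very recently, this gives the rate she wants.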